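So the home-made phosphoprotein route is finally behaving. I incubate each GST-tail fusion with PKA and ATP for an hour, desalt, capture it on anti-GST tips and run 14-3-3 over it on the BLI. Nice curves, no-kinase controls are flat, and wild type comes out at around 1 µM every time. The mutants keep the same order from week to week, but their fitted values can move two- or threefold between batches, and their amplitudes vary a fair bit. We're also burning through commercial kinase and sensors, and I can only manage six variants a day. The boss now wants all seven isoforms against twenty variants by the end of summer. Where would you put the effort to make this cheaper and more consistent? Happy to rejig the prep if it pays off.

I'd put the effort into getting fully phosphorylated tails, ideally as synthetic peptides, then move the panel to a plate assay. Variable phosphorylation is the likeliest source of your changing amplitudes. Residues beside the serine serve both PKA and 14-3-3, so a poor substrate can look like a poor binder. It can also shift fitted affinities by changing the site density, since GST and 14-3-3 are both dimers and prone to avidity.

1. Check a few old batches by Phos-tag gel or intact mass. If phosphorylation tracks amplitude, you have your culprit. If it's already complete, look at loading density and sensor wear.
2. Get a quote for twenty synthetic phosphopeptides. If a short motif reproduces your wild-type binding, they may be cheaper once your time is counted, and they cover mutants that PKA won't touch. Include any that look dead now, as they may bind once fully phosphorylated.
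3. If you need whole tails, co-express them with the PKA catalytic subunit from a compatible plasmid, inducing overnight at about 18 °C. Pilot wild type and two poor mutants, checking for complete phosphorylation and extra sites, since a phosphate just upstream can greatly weaken binding. Finish any stragglers in vitro with home-made His-tagged PKA.
4. Make one batch of each variant in parallel and freeze single-use aliquots. For fusions, cleave off the GST or use a monomeric carrier such as MBP. Quantify carefully, because competition assays depend on the true concentration of phosphorylated tail.
5. Run competition fluorescence polarization in 384-well plates with one labeled phosphopeptide. Measure its Kd for each isoform, starting with a strong binder such as gamma or eta, then use 10 to 50 nM tracer, 14-3-3 near that Kd, and twelve dilutions of each tail. All 140 pairs in duplicate fit on about ten plates. Include wild type on every plate and convert IC50 to Ki before comparing isoforms.
6. Keep BLI for confirming a handful of results and measuring kinetics. Surface and solution affinities can differ severalfold, so compare within one method.

If you must stay with BLI, load lightly and to the same level, fit steady-state responses, and test regeneration with 10 mM glycine at about pH 2. Either way, validate the new route on wild type and three familiar mutants before scaling up. If a mutant moves up the ranking, compare its phosphorylation with wild type in a short PKA reaction, since an hour can hide rate differences.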